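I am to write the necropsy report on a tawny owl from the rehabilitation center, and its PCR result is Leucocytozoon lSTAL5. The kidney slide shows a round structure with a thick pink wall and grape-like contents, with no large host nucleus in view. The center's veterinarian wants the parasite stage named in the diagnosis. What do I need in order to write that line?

My instinct says megalomeront, but a vessel packed with apparent meronts can look the same. That is known in this lineage, though from very few tawny owls and only one actin-stained kidney cluster. I'll stain the adjacent section for smooth muscle actin, look for a lining, erythrocytes or branches, and cut deeper levels. A central body within one enlarged host cell means megalomeront. Without one, actin-positive cells in or around the wall plus a vascular feature mean I write "intravascular cluster consistent with meronts." Otherwise I'll describe it and leave the stage open.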